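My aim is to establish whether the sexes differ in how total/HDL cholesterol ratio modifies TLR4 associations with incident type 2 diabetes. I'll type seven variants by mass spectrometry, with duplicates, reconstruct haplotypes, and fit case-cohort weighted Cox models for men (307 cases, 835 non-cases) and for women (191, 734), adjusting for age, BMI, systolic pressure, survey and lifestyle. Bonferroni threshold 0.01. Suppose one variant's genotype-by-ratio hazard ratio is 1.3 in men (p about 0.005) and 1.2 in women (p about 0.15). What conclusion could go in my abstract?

Let's put the two estimates side by side and ask what differs besides sex. We have 307 male cases and 191 female cases, so the women's estimate is less precise, and an identical effect could pass the threshold in men while missing it in women. Splitting the sample doesn't itself bias either estimate, but comparing their significance can create an apparent sex difference.

We can size that up by working backwards from the p-values. In men, the log hazard ratio is about 0.26 with a standard error of roughly 0.09, giving a 95% interval for the hazard ratio of about 1.08–1.56. In women, it is about 0.18 with a standard error of roughly 0.13, giving 0.94–1.54. The groups are independent, so their variances add, and the difference of 0.08 has a standard error near 0.16. That gives us a ratio of hazard ratios of about 1.08, with an interval of roughly 0.80–1.47 and p around 0.6. We would need a gap nearly four times larger to reach even 0.05.

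We should also check that both estimates use the same cholesterol ratio units, since sex-specific standard deviations wouldn't cancel in the comparison. A modest scaling difference, though, would come nowhere near rescuing this contrast.

So we cannot claim that the interaction is male-specific or absent in women, and the interval is too wide to establish equivalence. We should obtain the exact contrast from a pooled, weighted Cox model with sex-specific baseline hazards, robust variance, and a genotype-by-ratio-by-sex term alongside its lower-order terms. The abstract could then say: "Total/HDL cholesterol ratio modified the association of one TLR4 variant with incident diabetes in men (interaction HR 1.3, p = 0.005). The estimate in women was similar but less precise (HR 1.2, p = 0.15), with no evidence of a sex difference (p approximately 0.6)."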